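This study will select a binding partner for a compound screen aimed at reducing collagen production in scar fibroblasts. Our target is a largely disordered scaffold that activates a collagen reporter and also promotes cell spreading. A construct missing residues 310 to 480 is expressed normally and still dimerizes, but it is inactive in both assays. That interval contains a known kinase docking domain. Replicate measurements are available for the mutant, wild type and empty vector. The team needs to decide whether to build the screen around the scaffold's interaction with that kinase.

Screen development will wait until the activity is located. Removing 171 residues could have disabled an intact neighboring element while sparing dimerization, which would send us after the wrong partner.

1. We will first scan the interval and both flanks with contiguous deletions of 10 to 25 residues, subdividing inactive ones. Tagged truncations from both ends of one isoform will define the smallest active fragment, whose specificity we will check.
2. Retained activity will be (construct − empty vector)/(wild type − empty vector), calculated within each experiment.
3. An inactivating deletion inside the docking domain will support that assignment. If only a flanking deletion inactivates, and a fragment containing that flank works without the domain, we will reassign the activity. If none inactivates, fragments will test redundancy, spacing and folding.
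4. Required segments will receive equal-length scrambled or unrelated replacements, with reporter activity and spreading judged separately. A preserved activity will indicate a probable spacer for that function.
5. We will then shortlist partners whose sites match a sequence-dependent segment within the smallest active fragment, and disrupt several contacts for each. Reporter activity that persists despite confirmed loss of binding will count against screening that partner.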